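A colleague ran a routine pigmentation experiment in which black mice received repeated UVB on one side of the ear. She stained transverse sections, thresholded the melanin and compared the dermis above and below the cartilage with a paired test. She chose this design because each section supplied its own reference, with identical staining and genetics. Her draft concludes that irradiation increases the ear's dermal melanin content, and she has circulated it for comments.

The paired test establishes that the faces differ, which falls short of showing that the ear gained pigment. In C57BL/6J mice, this treatment can push the shaded dermis below its normal melanin level while the combined amount stays close to normal. The contrast then counts one side's loss as additional gain on the other, however uniform the staining.

She needs matched sham-irradiated animals, processed and thresholded with the treated ones. Keeping the epidermis separate, she should measure dermal melanin area per millimeter of ear length on each face and average within animals. With E and S as the exposed and shaded group means, and E0 and S0 as their anatomical counterparts in shams, she should give confidence intervals for E/E0, S/S0 and (E + S)/(E0 + S0).

Her conclusion stands only if the last quantity shows an increase. The middle one tests whether shaded-face loss, so far described by just one laboratory, occurs under her conditions. Until she has those controls, the draft should claim a difference between faces and nothing further.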